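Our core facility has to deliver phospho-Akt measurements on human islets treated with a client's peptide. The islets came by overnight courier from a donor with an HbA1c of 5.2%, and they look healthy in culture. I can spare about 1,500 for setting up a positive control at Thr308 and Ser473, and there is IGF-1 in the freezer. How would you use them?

Pair the IGF-1 with MSDC-0160, which turns down mTOR. Despite a normal HbA1c, couriered islets are frequently unresponsive to ligand, partly through ongoing mTOR/S6K1 inhibition of IRS proteins. Treat groups of 150 for 90 minutes in serum-containing medium with vehicle, 100 ng/mL IGF-1, MSDC-0160 (10, 20 or 50 µM), or both agents. Choose the lowest combined dose that lifts both sites, normalized to total Akt, above vehicle and IGF-1 alone. Findings differ among labs, so verify the benefit yourself, and omit the drug if IGF-1 works reproducibly without it.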